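Anyone extracting worm RNA would assume that a warm soak in detergent and protease is a harmless way to soften the animal. Yet the RNA can fragment, probably because nucleases remain active during slow lysis. Milling immediately in denaturing buffer keeps it intact.

Citrated blood has a similar problem on a rotating mixer. Its platelets gradually clump, so a tube counted hours later reads lower than it would have at once. I take from both that holding time is itself a treatment.

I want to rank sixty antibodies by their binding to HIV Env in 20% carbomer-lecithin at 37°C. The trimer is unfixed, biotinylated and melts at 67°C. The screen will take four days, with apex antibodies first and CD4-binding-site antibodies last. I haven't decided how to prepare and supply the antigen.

One shared batch would age as the queue advanced, steadily losing its original form. Like the last blood tubes, my last antibodies would read low, and I would call them weak.

Why Env suffers is unknown, but in this adjuvant at 37°C even heat-stable unfixed trimers can become undetectable within three days, at both sites together. Saponin complexes would still cost about half in a week. I will pilot 0, 2, 6, 12, 24, 48 and 72 hours to learn whether any usable window exists. Then I will mix fresh antigen for each group, read it at one fixed age within that window, and include the same reference antibody every time.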